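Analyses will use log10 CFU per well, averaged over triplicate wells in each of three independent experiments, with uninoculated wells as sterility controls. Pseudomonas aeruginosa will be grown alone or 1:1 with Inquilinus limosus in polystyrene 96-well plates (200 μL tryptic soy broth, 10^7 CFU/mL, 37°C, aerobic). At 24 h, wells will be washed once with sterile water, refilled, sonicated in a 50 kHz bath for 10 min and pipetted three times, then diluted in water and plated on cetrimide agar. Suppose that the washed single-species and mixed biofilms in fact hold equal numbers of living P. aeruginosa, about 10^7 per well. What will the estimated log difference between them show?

A colony count measures the cells that are released from the well, survive handling and grow on the plate. Washing removes most planktonic cells, bath sonication and pipetting detach and disperse the biofilm, and cetrimide agar selects for P. aeruginosa. Each count is therefore the living P. aeruginosa population multiplied by a recovery fraction. When log counts are subtracted, any recovery fraction common to both conditions cancels.

Sonication could lower that fraction by killing cells or by leaving some attached or clumped. Ten minutes in a bath, acting through the plate wall, is mild compared with the probe sonication used to lyse bacteria, so little killing is expected. Some incomplete dispersal is likely, but the same organism is being recovered from the same surface, at the same age and abundance, by the same procedure. If only half were recovered, both counts would fall from 7.0 to 6.7 log10 and their difference would still be zero. To mimic a one-log effect, I. limosus would have to change recovery tenfold despite both sonication and pipetting, and nothing here suggests an effect of that size.

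The estimated difference should therefore be close to zero, with both conditions reading near or somewhat below 7 log10 CFU per well. As a rough guide, ordinary well and plating variation may move the estimate by 0.1 to 0.3 log in either direction.

Provided the sterility controls show no growth, we will subtract the single-species mean from the mixed-species mean within each experiment, then report the average of the three differences with its 95% confidence interval. A small difference with an interval spanning zero will be read as no detectable effect of I. limosus on the number of viable P. aeruginosa in 24 h biofilms, with the interval showing how large an effect remains compatible with the data.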